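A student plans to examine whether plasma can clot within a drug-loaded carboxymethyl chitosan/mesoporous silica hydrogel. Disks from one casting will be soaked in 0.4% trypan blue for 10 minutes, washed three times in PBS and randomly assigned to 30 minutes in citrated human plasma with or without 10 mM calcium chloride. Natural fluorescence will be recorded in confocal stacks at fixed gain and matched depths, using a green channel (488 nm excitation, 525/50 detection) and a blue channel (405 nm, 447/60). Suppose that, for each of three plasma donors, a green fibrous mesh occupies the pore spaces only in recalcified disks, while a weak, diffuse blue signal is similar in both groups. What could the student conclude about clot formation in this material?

Trypan blue may leave some hydrogel or drug fluorescence unquenched, so the first question is whether the material itself could pass for fibrin. To do so, it would have to appear as fibres inside the pores, and only after calcium addition. The disks share a casting, staining and imaging conditions, so residual fluorescence should appear in both groups, mainly along the pore walls.

That cancellation could fail if calcium altered the material, either by crosslinking carboxymethyl groups or by precipitating leftover phosphate. However, citrate binds most of the added calcium, leaving roughly a millimolar or less free. Modest wall contraction or granular deposits are conceivable, but neither is likely to produce a new fibrous network across the pores. Restored coagulation predicts exactly that structure, especially near silica, which activates the contact pathway.

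The student can reasonably conclude that recalcified plasma forms a clot, most likely a fibrin network, within the imaged pores for all three donors. The identification rests on morphology and calcium dependence, since green fluorescence is not specific to fibrin. The unchanged blue signal fits background from soluble plasma components or the material. The result shows that the hydrogel permits clotting, although it does not establish that it accelerates it.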